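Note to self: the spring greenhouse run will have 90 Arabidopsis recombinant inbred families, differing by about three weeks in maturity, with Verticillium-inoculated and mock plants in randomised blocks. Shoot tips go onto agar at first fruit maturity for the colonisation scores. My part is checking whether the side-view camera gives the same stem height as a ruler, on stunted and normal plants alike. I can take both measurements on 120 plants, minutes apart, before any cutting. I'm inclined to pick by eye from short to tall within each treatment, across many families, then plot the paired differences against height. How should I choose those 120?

What these 120 have to reveal is whether the camera and ruler disagree anywhere in the range you will use. Picking from short to tall suits that, since a random draw would mostly give middling plants and leave the extremes thin. Choosing by eye would bias an estimate of average family height or disease effect, but you are estimating neither, and you select before seeing either reading.

A short plant isn't just one kind of object, though. It could be a healthy late family that has barely bolted, or an infected plant with a leaning stem and crowded branches, and the camera might handle those differently. Your plan already allows for this by spanning the range within each treatment. Wherever the heights overlap, you can compare inoculated and mock plants of similar size, while sampling many families stops one growth habit from dominating.

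The three-week spread in maturity would matter if you were comparing heights or colonisation between families on a fixed date. Here each plant is its own reference, and it won't grow appreciably in the minutes between readings. Differences in stage mostly add useful variety. Removing shoot tips would change the height, but both measurements come before cutting. Greenhouse position may also affect growth, yet both methods see the same resulting plant, so you don't need to reproduce the block design in this sample.

As for numbers, 60 per treatment puts the 95% interval on each mean difference at roughly a quarter of the standard deviation of the differences either side. That is ample for spotting an offset that matters relative to the measurement scatter, and enough to show a marked trend or widening spread.

Go with your inclination. Take about 60 inoculated and 60 mock plants across many families, running from the shortest to the tallest in each group as they come. Plot camera minus ruler against the mean of the two, marked by treatment, and read the bias and limits of agreement from that.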